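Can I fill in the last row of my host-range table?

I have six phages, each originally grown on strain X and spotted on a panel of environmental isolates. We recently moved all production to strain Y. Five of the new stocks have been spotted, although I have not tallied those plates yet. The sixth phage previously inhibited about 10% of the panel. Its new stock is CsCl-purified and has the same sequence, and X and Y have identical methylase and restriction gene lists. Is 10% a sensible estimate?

Best answer: Tally the other five first, because they are your best guide. Spot range depends on the strain that produced the stock as well as on the phage, and 10% from one host can become something like 70% from another.

For each of the five, divide the number of strains inhibited by its Y stock by the number inhibited by its X stock. If Y stocks are generally broader, raise your estimate accordingly, paying particular attention to phages that started narrow. Keep a generous interval, since some phages barely move. If those plates are unusable, allow severalfold change in either direction. Large shifts are documented in too few systems to supply a standard factor, and little will change if the resistant isolates lack the receptor.

Your quality checks do not narrow that interval. The leading hypothesis is host-dependent methylation, which would survive purification, escape routine sequencing and depend on enzyme activity that gene lists cannot show.

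Label the row as a prediction until you have spotted both stocks of the sixth phage alongside each other, at matched titre, in three replicates.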